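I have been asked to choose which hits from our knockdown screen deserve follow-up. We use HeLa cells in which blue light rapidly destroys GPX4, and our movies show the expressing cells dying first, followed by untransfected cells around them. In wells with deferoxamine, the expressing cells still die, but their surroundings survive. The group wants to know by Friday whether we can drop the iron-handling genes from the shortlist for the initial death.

Before dropping any genes, I need to repeat the illumination with 100 µM 2,2′-bipyridyl, added beforehand and kept present, and count expressing cells separately. This chelator crosses membranes. Deferoxamine enters so poorly that it can stop spread while leaving triggered cells unprotected, even after hours of pretreatment, so our movies cannot exclude iron. If bipyridyl rescues those cells relative to 0.1% DMSO, the genes stay. Findings differ between labs, so I will compare both chelators here, with an unlit bipyridyl well to reveal toxicity.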